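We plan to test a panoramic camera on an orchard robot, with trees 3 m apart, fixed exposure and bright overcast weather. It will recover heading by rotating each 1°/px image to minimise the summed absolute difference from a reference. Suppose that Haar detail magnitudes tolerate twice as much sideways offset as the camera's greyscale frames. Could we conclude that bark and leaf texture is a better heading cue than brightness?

Your two pipelines differ in more than their sensitivity to texture. A detail filter also erases broad, featureless areas, however bright they are. If such an area is misleading the unfiltered method, the filter will win whether or not the features it extracts are any better.

Overcast sky behind dark crowns is just such an area. In simulated tussock habitats, bright sky handicaps raw greyscale, probably because the match follows the high-contrast outlines of close plants, which slide furthest as the viewpoint moves. Simply zeroing the sky there can take pixels from roughly worst to ahead of wavelets at your resolution. For a real orchard this is only a suspicion, but your twofold gain could be entirely due to sky handling. It would show that one pipeline beats the other, while leaving the reason open.

You can settle it with the same photographs. Choose a sky threshold from the intensity histogram, and look over the masks to make sure that pale paths and grass are spared. Set the sky to zero in reference and test frames, retaining the other values, and confirm that it now contrasts less with the terrain. For all three versions, find the offset at which one location in ten is wrong by more than 22.5°. If the masked pixels catch up, sky removal is enough. Claim an advantage for texture only if the wavelets stay ahead of them.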